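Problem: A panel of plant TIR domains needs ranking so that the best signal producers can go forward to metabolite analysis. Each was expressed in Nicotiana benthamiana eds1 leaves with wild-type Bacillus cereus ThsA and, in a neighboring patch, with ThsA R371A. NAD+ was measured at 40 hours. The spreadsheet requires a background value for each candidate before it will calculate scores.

The usual choice is the R371A patch, but that assumes a damaged signal pocket leaves ThsA at rest. The SLOG domain also appears to hold the NADase off, and in these leaves R371A can drain NAD+ and kill tissue without a producer. Using it as background can give real producers zero or negative scores.

To diagnose this, express R371A and wild type separately without any TIR, beside ThsA N112A, empty vector and a constitutive NADase. Check for similar ThsA levels by immunoblot. If R371A leaves less NAD+ at 40 hours than wild type does, it is autoactive and cannot supply the background.

To repair the ranking, first dilute each TIR strain until it neither depletes NAD+ nor kills alone, which may take an OD600 below 0.01. Then pair wild-type ThsA with each TIR and, separately, its catalytic-glutamate mutant at the same dose. Calculate the score as 1 − (NAD+ with active TIR ÷ NAD+ with dead TIR). Confirm that hits disappear with N112A, and treat ranks as provisional where TIR levels differ or NAD+ nears the assay floor.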